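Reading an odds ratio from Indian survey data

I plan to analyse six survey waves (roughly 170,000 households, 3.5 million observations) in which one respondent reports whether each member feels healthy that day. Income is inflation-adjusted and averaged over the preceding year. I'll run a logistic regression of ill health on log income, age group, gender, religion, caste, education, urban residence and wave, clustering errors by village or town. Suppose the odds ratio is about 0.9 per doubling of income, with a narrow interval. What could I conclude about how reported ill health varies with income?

An odds ratio of 0.9 per doubling compounds to about 0.81 over a fourfold income difference and 0.70 over a tenfold one. If, for illustration, 3% of people are reported unwell on a given day, those ratios correspond to roughly 2.7% after one doubling and 2.1% after a tenfold rise. At such frequencies, odds ratios approximate risk ratios, and the predicted probabilities do not run into a floor.

The first concern is that a straight line in log income could conceal a threshold, plateau or reversal. The logarithm already allows diminishing returns per rupee, and the coefficient summarizes the slope mainly where most households lie, roughly across three or four doublings. A slope of 0.8 in the poorer half and 1.0 in the richer half could average about 0.9, so the estimate does not establish an identical benefit at every income. That pattern would still leave the overall inverse association intact, as would a small reversal in a sparse tail. Even 1% prevalence supplies about 35,000 reports of illness, ample for checking the shape with income deciles or a spline.

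The second concern is that 3.5 million observations overstate the independent information, since people recur and one respondent answers for a household. Clustering by village or town covers that dependence, as households are nested within those places. Differences in how respondents judge health would matter for claims about clinical disease, but the question concerns reported health.

The supported conclusion is that, among people alike on the included covariates, each doubling of income is associated on average with about 10% lower odds of being reported unwell that day. The absolute difference is a fraction of a percentage point if prevalence is a few percent. This is an average association across the observed incomes, and does not show that raising income would cause that reduction, since illness can also reduce earnings.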